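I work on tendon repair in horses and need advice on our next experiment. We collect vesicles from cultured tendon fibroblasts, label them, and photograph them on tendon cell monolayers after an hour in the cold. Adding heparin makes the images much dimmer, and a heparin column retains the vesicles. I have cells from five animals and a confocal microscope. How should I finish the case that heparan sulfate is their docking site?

Most people would optimize the microscope on untreated cells, add heparinase, and look for fading. Yet the images may get brighter. Heparin carries more sulfate and binds more proteins than heparan sulfate (HS), so its effects cannot reveal what the native chains do. In fibroblast cultures those chains can obstruct docking, and stripping either surface can give two to two and a half times the binding.

Build the experiment around that possibility. Choose laser power and gain on a digested trial well, and make sure the response is proportional from a tenth of control to five times control. Otherwise, saturation could conceal much of the effect.

For the cells, start with heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C, beside buffer-only and chondroitinase ABC wells. Titrate until HS immunostaining disappears, and confirm that a ligand known to need HS largely stops binding.

For the labeled vesicles, use half-strength enzymes overnight at room temperature. Pass these and mock-treated vesicles through size exclusion columns. Require HS loss by ELISA with no shift in diameter or particle brightness, and match particle numbers.

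Test each digested surface separately, applying roughly 5 × 10^10 vesicles/mL for an hour at 4°C before washing, fixing, and imaging. Use a single threshold within each experiment and divide integrated fluorescence by the number of nuclei. Take ln(treated/mock) for each horse, t-test those values against zero, and exponentiate their mean.

Call HS a docking site only if binding falls. If it climbs, test adhesion to immobilized collagen I, fibronectin, and other matrix proteins, then deplete promising candidates from the monolayer.

Support for a barrier is narrow and varies between labs, so your own ratios must settle the direction for horse tendon. They will describe attachment only, since cold cells barely internalize vesicles.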